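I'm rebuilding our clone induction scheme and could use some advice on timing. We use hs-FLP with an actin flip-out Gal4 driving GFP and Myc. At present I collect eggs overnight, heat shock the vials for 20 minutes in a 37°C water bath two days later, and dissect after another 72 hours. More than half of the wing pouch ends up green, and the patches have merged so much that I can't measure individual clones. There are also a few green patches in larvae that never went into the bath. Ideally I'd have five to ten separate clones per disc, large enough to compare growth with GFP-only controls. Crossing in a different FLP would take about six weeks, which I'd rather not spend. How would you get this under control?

Keep your FLP and shorten the heat shock. Twenty minutes is a lot for a flip-out cassette, and I would expect about 8 minutes at 37°C to be much closer.

- Collect eggs for 4 hours, keep about 50 larvae per vial, and shock at 48 hours after laying. Overnight collections add a wide spread in clone size.
- Try 5, 8 and 11 minutes in one pilot, with an unshocked vial. Submerge vials above the food line, keep the food depth constant, and cool them in room temperature water afterward.
- Dissect after 48 hours, when clones are measurable but less likely to have merged. If you want late third instar discs, shock at 72 hours and dissect at 120, using a shorter pulse because there are more target cells.

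The unshocked patches are ordinary hs-FLP leakiness. Keep parents and crosses away from warm spots, and keep FLP and the cassette in separate stocks until the final cross. If background remains substantial, rear at 18°C until the shock, allowing roughly twice as long, then move to 25°C.

Should even 5 minutes give too many clones, drop to 35°C. Choose the condition using the Myc genotype, since those clones merge first, then shock GFP-only controls alongside and compare median clone area per disc.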